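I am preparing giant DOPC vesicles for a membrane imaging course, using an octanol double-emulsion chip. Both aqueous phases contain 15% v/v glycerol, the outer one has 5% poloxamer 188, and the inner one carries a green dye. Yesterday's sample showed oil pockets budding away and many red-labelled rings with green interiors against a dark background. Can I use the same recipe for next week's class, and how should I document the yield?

Yes, keep your recipe. The concern with 5% poloxamer arises in glycerol-free preparations, where vesicles can break as the octanol pulls away. Even there, some labs lose nearly everything while others have no trouble, for reasons still unknown, so each has to check its own product. Your solutions contain glycerol, with which 5% is a customary working level, and your filled rings on a dark background are just what intact vesicles look like.

1. Prepare the same solutions and run the chip at yesterday's settings.
2. Collect a small sample on the morning of the class, and image both colours in several randomly chosen fields.
3. Count rings that hold dye and have no oil cap. Use fluorescence, because vesicles show poorly in brightfield.
4. Report that count per volume examined, along with the diameters and the fraction still capped.
5. If you plan to describe them as unilamellar, load a batch with calcein and confirm its release through α-hemolysin pores alongside an untreated control.

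Once the morning sample looks like yesterday's, collect enough for the students.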